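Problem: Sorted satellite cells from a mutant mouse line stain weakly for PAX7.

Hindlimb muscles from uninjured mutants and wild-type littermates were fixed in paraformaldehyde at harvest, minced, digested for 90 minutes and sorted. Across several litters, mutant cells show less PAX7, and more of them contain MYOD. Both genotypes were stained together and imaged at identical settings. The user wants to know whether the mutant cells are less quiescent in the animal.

Interpretation: Low PAX7 and signs of activation can arise during isolation when living muscle is digested. Live stem cells lose PAX7 protein quickly, and they switch on p38 and JNK within 40 minutes. This is why preparations that must remain potent call for a brief digestion with both kinases inhibited.

These muscles, however, were fixed before they met the enzymes. Fixed cells cannot signal or make new MYOD, so the 90-minute digestion could not have activated them. Adding inhibitors or shortening the incubation would protect nothing.

Action: Keep the protocol and analyse the comparison normally. Set thresholds using controls without primary antibody, and confirm that fixation time and sorting gates matched between genotypes. With the samples coded, calculate median PAX7 intensity and the MYOD-positive fraction for each mouse. Compare the groups using animals as the replicates. If the difference holds, report it as evidence that more of the mutant cells had left quiescence in the muscle.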